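If you worked on proteoglycans, you would take it for granted that the purified fraction is the best place to find one. But the column holds these proteins by their charged sugars, and in damaged aorta, sugarless ends of the protein versican have been clipped off. They wash out early. A separation recognizes a property, whatever name we give the fraction.

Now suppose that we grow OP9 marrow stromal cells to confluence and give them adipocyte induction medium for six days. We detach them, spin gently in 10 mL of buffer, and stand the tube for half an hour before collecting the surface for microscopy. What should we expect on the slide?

Once more we are trusting a trait to deliver a population, and members without that trait will be missed. Floating stands in for binding to the column, and sinking cells for the clipped ends. Our slide may be almost bare, and we might decide that we had made no fat cells.

You couldn't deduce that outcome from the chemistry. It is a fact about day-six OP9 that you should expect all stages in the pellet, some 7–40 µm across, many over 35 µm. Even long standing may produce no layer. Yet human marrow stromal and mouse ear mesenchymal cultures can give floaters, and we don't know why. So save an unspun sample, and look at both ends of the tube before pouring anything away. If adipocytes float, harvest and wash them. If they pellet, or you need particular sizes, sort them gently by size.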